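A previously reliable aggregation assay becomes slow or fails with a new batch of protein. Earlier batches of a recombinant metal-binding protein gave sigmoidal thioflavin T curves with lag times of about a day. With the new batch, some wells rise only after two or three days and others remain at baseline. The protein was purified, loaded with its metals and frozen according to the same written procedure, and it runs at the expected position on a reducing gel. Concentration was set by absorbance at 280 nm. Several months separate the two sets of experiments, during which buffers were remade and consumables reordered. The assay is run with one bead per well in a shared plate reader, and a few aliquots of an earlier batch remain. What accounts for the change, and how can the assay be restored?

The likeliest explanation is that the new batch is more stable, with fuller metal occupancy, more complete disulfide formation or fewer seeds. If the protein has free cysteines and was loaded with copper, they may also have oxidized, which may hinder aggregation despite normal metal content and activity. Neither A280 nor a reducing gel reveals these differences, and slow nucleation also makes wells erratic. However, the assay materials changed too.

To separate the possibilities, run both batches on one plate with at least six wells each. Include new protein with 1 to 5% sonicated fibrils, if available.

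- If only the new batch is slow, compare metals by ICP-MS, free thiols by Ellman's assay and oligomers by size exclusion. Rescue by seeds supports a nucleation problem. Adjust metal loading or reduction to match the earlier batch. If thiols stay low after reduction and desalting, check intact mass for irreversible oxidation (+32 or +48 Da), which calls for fresh protein, ideally metalated during expression.
- If both are slow, suspect agitation or surfaces first. Restore the original bead material and size, plate type and fill volume, and check the reader's shaking program and temperature.
- If that fails, remake the buffer, checking pH, salt and any chelator or reductant. Stale reductant or stray metals can stabilize the protein.

Before spending old aliquots, confirm that existing fibrils read brightly, and spin down a flat well's contents to look for undetected aggregates.

If the earlier speed came from accidental seeds, isolate unaggregated protein by size exclusion and seed deliberately, accepting that this bypasses primary nucleation. Reserve single lots of beads and plates for the study.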